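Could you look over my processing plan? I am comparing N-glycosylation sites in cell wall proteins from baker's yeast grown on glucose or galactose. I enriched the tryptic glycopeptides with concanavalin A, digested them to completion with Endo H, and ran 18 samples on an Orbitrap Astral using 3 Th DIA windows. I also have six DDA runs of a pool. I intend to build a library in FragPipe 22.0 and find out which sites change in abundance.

Search the DDA runs with a single HexNAc on asparagine (+203.079 Da), and build your library as planned. Endo H leaves just that sugar at each cleaved site, and it has a UniMod identifier.

That identifier matters because the default glyco-N-DIA workflow in version 22.0 exports only modifications that have one. With diverse intact glycans, nearly half the identifications can disappear, however many runs you add. Discovery then goes deepest by searching the DIA files directly in Byonic, with precursors calculated from MS1. Your digestion has removed that diversity, so you have no need to change engines.

Filter the identifications to a 1% false discovery rate, and check that the assigned sites lie in N-glycosylation motifs. Export the library, quantify all 18 samples, normalize, and compare the carbon sources with correction for multiple testing. When you interpret the results, remember that a stronger site signal may reflect either more protein or higher occupancy.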